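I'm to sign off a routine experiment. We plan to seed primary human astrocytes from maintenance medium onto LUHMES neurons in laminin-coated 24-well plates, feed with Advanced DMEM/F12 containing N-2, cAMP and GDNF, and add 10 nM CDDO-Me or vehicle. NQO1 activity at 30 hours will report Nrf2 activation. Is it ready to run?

The astrocytes get two changes, a drug and a new medium, and we control for only one. If a medium already pushes cells where the drug would, the groups converge. Bacterial screens have a similar problem: a mutant sensitive to manganese shortage can look normal when the recipe includes iron, possibly because iron substitutes in its enzymes.

Here our vehicle wells could already be induced, and I'd write off a working compound. This particular medium can indeed lift astrocytic Nrf2 to an apparent ceiling, leaving Keap1-directed drugs at about 1-fold in co-culture. Nobody knows which ingredient does it, but the rise needs no neurons, cAMP or GDNF.

So it isn't ready, and I should test the base before touching supplements or replicate numbers. I'll compare astrocytes alone in maintenance medium, our medium and Neurobasal/B-27, with and without CDDO-Me for 30 hours. I want a near-maintenance baseline with induction intact. If Neurobasal delivers that, I'll confirm differentiation and induction with the neurons present.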